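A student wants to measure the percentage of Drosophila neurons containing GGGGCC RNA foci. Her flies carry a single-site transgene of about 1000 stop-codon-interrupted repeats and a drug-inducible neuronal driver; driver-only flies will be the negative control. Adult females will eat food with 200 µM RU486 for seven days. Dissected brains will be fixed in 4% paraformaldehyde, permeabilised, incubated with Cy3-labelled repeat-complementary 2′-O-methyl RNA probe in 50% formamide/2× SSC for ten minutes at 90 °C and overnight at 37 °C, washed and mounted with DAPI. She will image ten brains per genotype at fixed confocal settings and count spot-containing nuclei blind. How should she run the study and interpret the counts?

The probe recognises a sequence, whether it occurs in RNA or DNA. Heating the brains to 90 °C in 50% formamide will denature genomic DNA, exposing the transgene. About 1000 repeats provide roughly 6 kb of target at one site, enough to bind a couple of hundred short probes and plausibly give a visible spot. Nuclei could therefore score positive without containing any repeat RNA. Driver-only flies cannot reveal this error because they lack the repeat DNA too, and blind counting will not help.

She should heat the probe separately, cool it and hybridise without heating the tissue to denaturing temperatures. Some induced brains should be treated with RNase before hybridisation and others with RNase-free DNase. True RNA foci should be lost or strongly reduced after RNase and survive DNase. Uninduced siblings are useful, although the driver can leak, and transgene carriers without the driver provide a further check. One or two RNase-resistant spots per nucleus, including in glia, would point to the DNA locus.

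Because DAPI stains all nuclei, she also needs a neuronal marker such as Elav. She should score matched regions in z-stacks and treat each brain as one replicate.

Counts from the protocol as written cannot be read as the percentage of neurons with RNA foci. She should use non-denaturing hybridisation, confirm RNase sensitivity, and then report the percentage of Elav-positive nuclei containing foci.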